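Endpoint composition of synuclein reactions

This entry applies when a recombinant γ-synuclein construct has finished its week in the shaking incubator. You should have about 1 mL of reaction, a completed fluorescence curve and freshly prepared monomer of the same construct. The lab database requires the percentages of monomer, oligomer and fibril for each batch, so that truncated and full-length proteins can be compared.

Loading whole reactions onto sucrose is customary, but it can inflate the fibril figure because dense oligomers also reach the 50% layer.

1. Spin in plain buffer first (100,000g, 30 minutes), because fibrils pellet while dense oligomers remain suspended.
2. Compare supernatant and unspun concentrations, because the percentage lost is your fibril figure.
3. Immediately fractionate the supernatant on 10–50% sucrose (113,000g, 4 hours), because soluble protein need not be monomer.
4. Apportion the soluble percentage between the monomer control's zone and everything below it. With fibrils removed, all deeper protein counts as oligomer.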